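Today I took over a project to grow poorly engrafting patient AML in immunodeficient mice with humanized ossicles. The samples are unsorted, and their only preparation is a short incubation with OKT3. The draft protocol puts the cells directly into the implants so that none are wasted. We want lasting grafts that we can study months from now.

I will change the route to intravenous before anything else. Inside an ossicle, T cells can survive OKT3 pretreatment and bring on graft-versus-host disease ahead of a slow leukemia. I lose little by switching, since AML finds established ossicles from the bloodstream even in unirradiated mice.

Each animal will receive 0.4–1.0 million unwashed cells after 15–30 minutes with 1 µg OKT3 per million.

The evidence is modest and other laboratories' outcomes vary, so I will check ours by scoring CD3-positive cells and leukemia separately, monthly in blood and finally in ossicles.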